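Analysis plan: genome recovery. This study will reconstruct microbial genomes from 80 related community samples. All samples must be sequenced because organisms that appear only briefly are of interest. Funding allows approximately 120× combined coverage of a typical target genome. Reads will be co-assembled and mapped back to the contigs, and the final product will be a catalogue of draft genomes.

The customary first choice would be CONCOCT on a coverage table. At 1.5× per sample, however, pseudocounts and sampling error warp the log profiles that it clusters. Since samples cannot be traded for depth, we will fit a multinomial mixture to the counts themselves.

The input will be x_ij, the reads from sample j mapping to contig i, for N contigs exceeding 1 kb and P separate samples. Hierarchical clustering of the most heavily counted 25%, by cosine distance, will initialize K genomes with weights π_k and sample proportions a_kj. Three normalized updates will be repeated to convergence:

1. Memberships will be q_ik ∝ π_k ∏_j a_kj^x_ij, evaluated logarithmically.
2. Weights will be π_k ∝ Σ_i q_ik.
3. Proportions will be a_kj ∝ Σ_i q_ik x_ij.

K will minimize BIC = −2 log(likelihood) + K(P+1) log N, and contigs will follow their highest membership. Proportionally varying genomes may remain unresolved.

Because support is largely simulated and inconsistent, we will first compare both binners' precision, recall and adjusted Rand index on a simulated community matching our design.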